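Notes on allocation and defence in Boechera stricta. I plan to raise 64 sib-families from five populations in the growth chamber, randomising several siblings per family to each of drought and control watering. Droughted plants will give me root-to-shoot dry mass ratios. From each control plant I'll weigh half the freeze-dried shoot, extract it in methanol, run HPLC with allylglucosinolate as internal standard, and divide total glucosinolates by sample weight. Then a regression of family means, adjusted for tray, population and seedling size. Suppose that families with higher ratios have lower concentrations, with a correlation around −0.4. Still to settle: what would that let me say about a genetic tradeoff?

Boechera stricta mostly self-fertilises, so siblings are close to genetically identical, and family means in a common chamber approximate the values of inbred lines. Covariance among those means reflects total genetic covariance, plus any maternal effects. The internal standard corrects for extraction losses, and dividing by sample weight gives glucosinolate concentration per unit of dry shoot.

Shoot mass enters both traits, which could create a correlation if both came from the same plant and shared a weighing error or growth accident. Here the ratios and concentrations come from different, randomised siblings, so those individual errors aren't shared. The weight of the extracted sample simply converts an amount to a concentration. Adjusting for tray, population and seedling size also makes position, population divergence and early vigour unlikely explanations.

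A correlation of −0.4 across 64 families is therefore reasonable evidence of a negative genetic association within populations. It accounts for about 16% of the variance in adjusted family means, with a rough 95% interval for the correlation of −0.6 to −0.2. Having only several siblings per mean adds independent noise, which tends to pull the estimate towards zero.

I can say that families allocating relatively more to roots under drought have lower constitutive shoot glucosinolate concentrations when well watered, as expected under a genetic tradeoff between drought allocation and defence. The wording should keep both environments, since those are the traits measured, and describe the estimate as a broad-sense, family-mean correlation. It doesn't identify the mechanism: competition for resources, other pleiotropy and linked loci could all produce it, and separating pleiotropy from linkage would take crosses. I'll report the slope, correlation and interval as support for a moderate tradeoff.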